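When you reactivate demembranated sperm to study calcium responses, it is unsafe to choose ATP in EGTA alone and then blame lost beating on calcium or a bad preparation. In demembranated zebrafish sperm, raising ATP above 50 µM speeds the beat in EGTA but lowers the fraction of cells that reactivate. The loss is worse at pCa 4 (100 µM free calcium), where 150–200 µM ATP can abolish beating altogether, although sperm still beat at 50 µM ATP.

Titrate ATP in calcium as well as in EGTA. Include 50 µM ADP, which reduces variation in beat frequency in EGTA.

1. Prepare a buffer of 30 mM HEPES-NaOH at pH 7.2, 5 mM magnesium sulfate, 1 mM DTT and 50 mM potassium acetate.
2. Suspend sperm in 5 µl PBS.
3. Add 1 µl of sperm to 20 µl of buffer containing 0.1 mM EGTA and 0.5% NP-40. Keep on ice and use within one hour of collection.
4. Mix 1 µl of this suspension with 10 µl of buffer containing 0.5% NP-40, 50 µM ADP, either 0.1 mM EGTA or 0.1 mM calcium chloride, and 50, 100, 150 or 200 µM ATP.
5. Record by phase contrast at 100 frames per second, and score both the fraction beating and beat frequency.
6. Choose one ATP level that works in both conditions.

Dynein hydrolyzes ATP to drive beating and is modulated by ADP, but why higher ATP lowers reactivation, and why calcium worsens this, is unknown. Lowering ATP works whether the cause is ATP itself or its ratio to ADP.

If your system differs, split one preparation between 50 and 200 µM ATP, each with 50 µM ADP in EGTA and at pCa 4, and compare the fractions beating. Keep the higher ATP only if it reactivates about as many cells as 50 µM, or more, in both conditions.

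This behavior holds for demembranated zebrafish sperm in the buffer above and does not establish how intact sperm respond. Without calcium, up to 200 µM ATP remains usable, although fewer cells reactivate. Other species, buffers and ADP doses, intermediate calcium, and ATP outside 50–200 µM are untested, so treat 50 µM as a starting value rather than an optimum.

By default, start calcium comparisons at 50 µM ATP with 50 µM ADP, and accept the slower beat to keep cells beating in both conditions.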